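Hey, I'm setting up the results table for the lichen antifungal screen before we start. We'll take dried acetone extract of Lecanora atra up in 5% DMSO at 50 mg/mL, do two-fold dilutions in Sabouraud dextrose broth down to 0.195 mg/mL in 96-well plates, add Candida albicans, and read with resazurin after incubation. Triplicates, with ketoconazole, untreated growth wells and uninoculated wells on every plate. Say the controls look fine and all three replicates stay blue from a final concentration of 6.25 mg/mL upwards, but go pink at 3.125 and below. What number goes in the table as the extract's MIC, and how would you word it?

The first thing I'd consider is whether the solvent could be doing the inhibiting, since your growth controls are untreated. Going from 50 to 6.25 mg/mL is an eightfold dilution, so with broth as the diluent the deciding well contains about 0.6% DMSO. Candida generally needs several percent before growth is strongly suppressed. That could contribute in the most concentrated wells, but it won't explain your endpoint.

I'd also consider whether the extract could disguise the dye response. Resazurin reports reduction by active cells, and crude lichen extracts can be coloured, acidic or reducing. Acidity or direct reduction would tend to move the dye away from blue, making inhibited wells look viable. To give you a falsely low MIC, the extract would have to keep wells blue despite substantial growth, which is much less likely given a clear blue-to-pink transition. A cell-free extract series is an easy way to document that.

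Finally, lichen compounds often dissolve poorly in water, so some material may precipitate. That could make the dissolved concentration considerably lower than the stated one, but crude extract MICs are conventionally given as the mass added per volume. Just note any visible precipitate.

The number for the table is 6.25 mg/mL. I'd word it as: "The acetone extract of Lecanora atra had an MIC of 6.25 mg/mL against Candida albicans in all three replicates, defined as the lowest final concentration preventing the blue-to-pink change of resazurin in Sabouraud dextrose broth microdilution." Add the strain, inoculum, incubation conditions and ketoconazole MIC. The underlying threshold lies above 3.125 and at or below 6.25 mg/mL, but you report the tested concentration without interpolating. This is weak inhibitory activity, and calling it fungicidal would require subculturing the blue wells.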